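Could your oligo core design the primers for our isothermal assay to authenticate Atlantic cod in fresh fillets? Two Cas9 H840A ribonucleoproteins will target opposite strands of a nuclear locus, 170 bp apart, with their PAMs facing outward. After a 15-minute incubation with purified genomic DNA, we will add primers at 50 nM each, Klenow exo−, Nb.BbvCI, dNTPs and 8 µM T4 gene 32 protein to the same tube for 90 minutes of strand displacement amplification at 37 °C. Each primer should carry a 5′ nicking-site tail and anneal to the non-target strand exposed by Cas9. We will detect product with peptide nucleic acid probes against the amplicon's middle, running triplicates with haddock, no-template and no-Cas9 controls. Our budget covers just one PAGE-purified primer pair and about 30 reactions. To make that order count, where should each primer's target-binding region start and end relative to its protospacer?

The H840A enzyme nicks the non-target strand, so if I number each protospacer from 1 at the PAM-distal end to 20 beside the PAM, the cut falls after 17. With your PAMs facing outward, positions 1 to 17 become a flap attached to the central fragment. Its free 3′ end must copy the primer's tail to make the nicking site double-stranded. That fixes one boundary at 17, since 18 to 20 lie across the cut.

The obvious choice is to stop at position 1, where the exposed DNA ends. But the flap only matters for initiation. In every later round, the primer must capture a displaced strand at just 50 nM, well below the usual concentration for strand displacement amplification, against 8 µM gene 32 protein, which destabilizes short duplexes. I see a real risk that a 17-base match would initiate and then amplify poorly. Would the first displaced strands even contain that match? Cas9 tends to stay bound after cutting, and nothing in your protocol removes it. Klenow travelling from one site may therefore stop at the inner edge of the opposite protospacer, where its template is paired with guide RNA. The resulting strand would lack the entire sequence recognized by the other primer's flap segment. Only bases lying between the two protospacers could capture it, so that part of each primer should be able to anneal unaided.

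I would order each binding region as the reverse complement of the non-target strand, starting opposite position 17, passing position 1 and continuing about 20 to 25 bases toward the other site. Calculate the melting temperature of that overhang alone. Since gene 32 protein weakens pairing, I would choose a generous margin over your 37 °C reaction, aiming above 50 °C. This still leaves ample central sequence for your probes. With the nicking tails added, screen both complete oligos for 3′ dimers before synthesis.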